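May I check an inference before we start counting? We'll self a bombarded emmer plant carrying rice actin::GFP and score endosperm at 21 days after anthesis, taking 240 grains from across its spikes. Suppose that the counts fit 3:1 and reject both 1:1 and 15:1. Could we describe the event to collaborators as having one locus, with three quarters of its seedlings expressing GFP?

Most people would ask about sample size, but 240 grains is ample to separate those ratios.

My hesitation is that the evidence concerns one tissue and the claim concerns another. More counting sharpens an estimate for the tissue counted, without showing whether the same gene works elsewhere. Your count describes endosperm, and your collaborators will grow embryos. In bombarded emmer these are the more often dark of the two, so you risk advertising too many expressers.

The average gap is about a tenth, despite the constitutive promoter, and in some events no embryo lights up. Among events with a good 3:1 in endosperm, expect something like one in five to behave differently in embryos. Insert silencing is a plausible reason, though unproven.

You could therefore report segregation consistent with one locus expressing in endosperm, which might contain several copies. For the seedling claim, measure agreement in this event. As you score the grains, isolate embryos from both classes, keep them in order, and germinate them for a few days. Test their ratio separately, and compare them with the endosperms individually, since equal totals can conceal mismatches. If 100 positive endosperms all give positive seedlings, you can put the failure rate below about 3% with 95% confidence.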